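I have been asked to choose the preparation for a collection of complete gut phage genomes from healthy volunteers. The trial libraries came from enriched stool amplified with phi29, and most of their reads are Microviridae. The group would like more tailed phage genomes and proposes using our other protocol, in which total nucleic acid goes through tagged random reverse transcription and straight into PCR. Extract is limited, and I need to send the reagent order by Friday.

I should keep phi29 as the provisional choice and pilot alternatives before committing the extracts. The proposal assumes that switching will free up reads, but I should expect an equal or somewhat larger Microviridae share.

Could those genomes amplify with no second-strand reaction? Yes, and I can see a plausible, untested route. Reverse transcriptase copies exposed single-stranded DNA, then leftover primer adds the other tag. We transfer 10 µl at 2.5 µM into a 50 µl PCR, leaving up to 0.5 µM, which is plenty.

My real goal is complete genomes. Tagged amplification may give more viral reads, but phi29 may give longer contigs and less ribosomal contamination. I could sacrifice assembly quality and gain no tailed phage coverage.

Findings are sparse and conflict between labs, so I will order enough to split three extracts between the protocols. Within each donor, I will compare family shares and count complete tailed phage genomes. I will also reserve unamplified extract for quantitative PCR, because two Microviridae-heavy profiles could simply reflect a shared bias.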